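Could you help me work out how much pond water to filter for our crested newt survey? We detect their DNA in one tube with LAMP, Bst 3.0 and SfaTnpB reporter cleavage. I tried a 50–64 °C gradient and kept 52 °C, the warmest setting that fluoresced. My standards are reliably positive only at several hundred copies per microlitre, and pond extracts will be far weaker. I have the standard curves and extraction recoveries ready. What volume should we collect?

Your gradient started at 50 °C, so your detection limit probably reflects an overheated assay and would inflate the volume. Each activated nuclease cleaves many reporters, making its activity more valuable than abundant amplicon.

First scan 42–54 °C in 2 °C steps, judging fluorescence above no-template controls, even without gel bands. Dilute primers and polymerase if they suppress cleavage triggered by heat-inactivated amplicon. Then repeat your standards across the cooler temperatures. Expect the best sensitivity around 46–48 °C, though your primers may differ. Confirm with pond extracts and qPCR, then calculate the volume from the new limit.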